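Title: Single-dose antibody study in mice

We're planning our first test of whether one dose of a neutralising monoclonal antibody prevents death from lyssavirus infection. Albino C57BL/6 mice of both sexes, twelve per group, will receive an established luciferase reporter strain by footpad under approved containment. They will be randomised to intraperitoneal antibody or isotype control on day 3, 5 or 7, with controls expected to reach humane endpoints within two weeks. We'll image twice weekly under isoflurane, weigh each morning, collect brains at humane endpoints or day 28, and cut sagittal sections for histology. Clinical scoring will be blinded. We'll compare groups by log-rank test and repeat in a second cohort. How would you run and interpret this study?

After footpad inoculation, the virus enters nerves and travels towards the spinal cord and brain. By days 5 and 7, and possibly day 3, some is likely to be inside neurons, where circulating antibody has poor access. That does not invalidate the design, since the three treatment days test how late intervention can work. It does mean that antibody could slow the infection without ending it.

Meanwhile, the single dose is decaying. Taking a rough half-life of one week, only about a tenth would remain by day 28, and less if the mice respond against a foreign antibody. Virus restrained in neurons could resume spreading around then, though evidence for this is mixed across laboratories. The two-week course in controls says little about this slower timetable, so a mouse killed while apparently well on day 28 could be cured, stably controlling infection or heading towards fatal disease. A second cohort would reproduce the same ambiguity.

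Imaging and histology cannot fully resolve it. Albino coats improve light transmission, but a small, deep focus can remain below detection, and antigen in a terminal section does not reveal whether the animal would have relapsed.

Other concerns are weaker. Brief isoflurane exposure twice weekly is shared by the matched controls and is unlikely to create a survival difference. Attenuation by the reporter matters little for an established strain that remains lethal. Weak mice may struggle to reach food and water, but daily weighing, clinical scoring and humane endpoints should catch that decline.

I would run the study with one change: follow survivors to roughly day 90, continuing weighing, scoring and less frequent imaging, and collect their brains then or at humane endpoints. Day 28 survival should be read as an interim result. Whether relapse will occur is uncertain, but I am fairly confident that stopping at four weeks risks mistaking delayed death for prevented death.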